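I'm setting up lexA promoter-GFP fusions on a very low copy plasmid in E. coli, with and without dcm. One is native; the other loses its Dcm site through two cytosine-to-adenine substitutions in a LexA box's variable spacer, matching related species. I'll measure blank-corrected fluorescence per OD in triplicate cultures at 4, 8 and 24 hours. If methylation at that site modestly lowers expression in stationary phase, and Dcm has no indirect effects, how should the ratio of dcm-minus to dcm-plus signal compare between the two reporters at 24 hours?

Removing Dcm should relieve the modest inhibition of the native promoter. The altered promoter has no site to methylate in either strain, so without indirect effects it should be indifferent to Dcm.

Could the substitutions cripple the promoter or its repression and spoil the control? LexA recognition depends chiefly on the conserved CTG and CAG ends of the box. Your changes lie in the variable spacer and match sequences in related species, so a major loss of function is unlikely. They might shift baseline expression somewhat, but both strains carry the same altered reporter, and that shift cancels in its ratio.

At 24 hours, the dcm-minus to dcm-plus ratio should therefore be modestly above 1 for the native reporter and about 1 for the altered one. For illustration, if methylation lowered the accumulated signal by 20%, the ratios would be 1.25 and 1.0. GFP carried over from earlier growth may soften the difference, but the native reporter should have the higher ratio.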